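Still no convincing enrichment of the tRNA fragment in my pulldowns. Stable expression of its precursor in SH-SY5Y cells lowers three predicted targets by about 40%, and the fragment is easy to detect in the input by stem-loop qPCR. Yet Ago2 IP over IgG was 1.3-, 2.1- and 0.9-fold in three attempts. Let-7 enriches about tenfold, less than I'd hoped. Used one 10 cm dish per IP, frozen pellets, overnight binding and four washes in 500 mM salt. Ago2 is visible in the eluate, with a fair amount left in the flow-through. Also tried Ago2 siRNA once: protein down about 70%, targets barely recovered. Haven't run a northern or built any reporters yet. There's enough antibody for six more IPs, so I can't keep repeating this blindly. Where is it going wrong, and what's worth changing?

My best bet is that little of the fragment is in Ago2. Your IP could improve, but tenfold let-7 enrichment shows it works. The 70% knockdown is inconclusive, and expressed RNAs can keep repressing through their seeds even without Ago2. That may not hold in SH-SY5Y, so before counting the knockdown against RNAi, check that it blocks a similarly expressed seed-acting shRNA.

Save the antibody and run a northern first, since stem-loop qPCR can also detect precursor or degradation products. Look for a discrete 18 to 22 nt band. Alongside, test luciferase reporters with perfectly complementary or seed-matched sites against mutated ones.

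If both tests are positive, spend two IPs on expressing and control cells, using three fresh dishes each, three hours of binding and 300 mM washes, and compare percent input with let-7. A T6B peptide pulldown would cover the other Argonautes. If both are negative, mutate the fragment within the precursor and test whether the targets still fall in independently made lines.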